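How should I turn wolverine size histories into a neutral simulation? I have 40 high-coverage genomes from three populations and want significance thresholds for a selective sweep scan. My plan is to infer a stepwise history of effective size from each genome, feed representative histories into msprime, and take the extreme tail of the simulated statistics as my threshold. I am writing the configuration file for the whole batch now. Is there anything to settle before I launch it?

Settle the time intervals first, and do it genome by genome. PSMC sometimes inflates one recent interval enormously. Your simulator would treat that as a real expansion and collapse, and your thresholds would inherit the mistake.

The tempting fix is to split the first interval for the entire batch. However, splitting can also put a spike into a previously clean curve, so you might repair one wolverine and spoil the next. Here is what I would do.

First, give every genome three otherwise identical runs, using `-p "4+25*2+4+6"`, `-p "2+2+25*2+4+6"` and `-p "1+1+1+1+25*2+4+6"`. The unsplit run is essential, because the other two can agree on a spike that splitting itself produced.

Second, plot each animal's three curves together. Look for one recent step towering over those beside it. If any pattern removes it, it is a likely artifact.

Third, take whichever run minimizes those spikes for that animal, even if your samples end up with mixed settings. A handy score is Ne(i) / max[Ne(i−1), Ne(i+1)], counting merged intervals as one step. There is no established threshold. Keep the unsplit run when all look fine, and never choose against a broad hump or toward the history you expected.

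Fourth, verify that the patterns agree further back in time and that selected curves are similar within each population. Bootstrap under each animal's own pattern. If a lone spike survives everything, treat that period as unknown and see whether your thresholds depend on it.

Finally, report the rule and each assignment, with the other curves in a supplement. Before simulating different recent histories for different populations, confirm that the difference holds under one common pattern.

Changing the mutation rate only rescales the axes, and no pattern rescues the last thousand or so generations. Support for this selection rule is limited, so compare the younger history with SMC++ before simulating.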